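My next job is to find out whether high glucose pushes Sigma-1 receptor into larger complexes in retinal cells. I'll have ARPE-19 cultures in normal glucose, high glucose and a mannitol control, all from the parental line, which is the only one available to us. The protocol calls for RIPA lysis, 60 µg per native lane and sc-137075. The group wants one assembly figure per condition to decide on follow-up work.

Before comparing conditions, I need to settle what counts as receptor. The top region will be tempting, since larger complexes are what we're looking for. But in ARPE-19 RIPA lysate at this load, that antibody gives about as much top signal in knockout cells as in wild type. It is background, and including it would make every condition look more assembled than it is. A clean SDS-PAGE band can't vouch for anything on a native gel.

Ideally I'd run knockout lysate on the same gel and keep only what disappears. Since we have none, I'll add a pair of cultures given vehicle or 2 µM BD-1047 for three hours. The antagonist moves signal from the lower, protomer region into the middle, oligomer region, which shows me where to draw the two boxes. I'll mark those assignments as provisional in the figure legend.

From an unsaturated exposure, I'll read middle intensity O and lower intensity P in each lane. The top goes into neither numerator nor denominator. I'll give the group O/(O+P) for high glucose alongside both controls.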